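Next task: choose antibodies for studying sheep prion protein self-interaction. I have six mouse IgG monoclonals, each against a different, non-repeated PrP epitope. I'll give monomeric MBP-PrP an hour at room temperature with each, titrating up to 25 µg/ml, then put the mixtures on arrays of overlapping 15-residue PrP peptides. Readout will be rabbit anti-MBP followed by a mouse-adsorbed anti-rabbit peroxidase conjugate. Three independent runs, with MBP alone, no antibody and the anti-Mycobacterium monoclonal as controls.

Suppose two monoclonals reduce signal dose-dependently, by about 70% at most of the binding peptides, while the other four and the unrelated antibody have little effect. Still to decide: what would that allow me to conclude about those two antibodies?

During the first hour, each MBP-PrP molecule encounters up to roughly 170 nM IgG, enough for a typical nanomolar antibody to occupy most of its target, provided the probe is not in excess. Could it be aggregated out of solution? A monomer offers only one copy of each epitope, so an IgG can hold two probe molecules but cannot build a lattice. Explaining the result would require precipitation of most of the probe, which is unlikely with this material.

The complex then reaches the array with free antibody still present, so it remains largely occupied while sampling peptides. Free antibody can also cover peptides containing its own epitope, but that affects only a few neighboring positions and cannot explain a loss across most binding peptides. During detection, the rabbit antibody recognizes the separate MBP domain, and the mouse-adsorbed conjugate should ignore the monoclonal. Substantial masking of MBP is unlikely, especially with a polyclonal reagent.

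What the probe does experience is a 150 kDa antibody attached to a PrP moiety of about 23 kDa. That is large enough to obstruct surfaces well beyond the epitope, or to restrain a conformation needed for binding. This limits how precisely the effect can be mapped, but it is still real inhibition.

The result would support concluding that these two antibodies specifically and dose-dependently inhibit the binding of PrP to most of its peptide partners, making them sensible choices for further work. The unrelated antibody excludes a general IgG effect, and the other four argue against any anti-PrP antibody being sufficient, provided they bind the soluble probe. It would not establish that the two epitopes are themselves the contact sites, or that full-length PrP self-association is blocked. Fab fragments, epitope substitutions and a full-length binding assay would address those further claims.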